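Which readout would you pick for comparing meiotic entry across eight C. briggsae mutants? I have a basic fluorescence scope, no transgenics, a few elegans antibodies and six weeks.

I would use DAPI-stained dissected gonads and count the rows from the distal tip to the first crescent-shaped nuclei. This works in C. briggsae, needs no cross-reacting antibody and is manageable on a basic scope.

1. In week one, practise on the parental strain and test your antibodies, with C. elegans as a positive control. Grow everything at 20°C, pick mid-L4s and dissect 24 hours later.
2. Dissect in buffer with about 0.25 mM levamisole, fix in 2 to 4% formaldehyde for 10 minutes, and follow with cold methanol for 5 minutes. Wash in PBS with 0.1% Tween and stain with DAPI at 0.1 to 1 µg/ml.
3. In weeks two to four, collect three independent batches of 15 to 20 arms per genotype, including wild type each time.
4. Score blind at 40x or higher, focusing through the tissue and taking the first row with at least two crescents as the boundary. Record whether pachytene nuclei follow, and treat arms without crescents as a separate category.
5. Keep the last two weeks for repeats and confirmation of the interesting mutants.

The main catch is that crescents reflect chromosome pairing activity, so a pairing mutant can enter meiosis without them. For those strains, an antibody against an axis protein such as HTP-3 or HIM-3 is the better readout, provided it gives the expected threads in wild-type C. briggsae. Missing HIM-3 alone does not prove a block, since C. elegans lacking the translational regulators GLD-1 and GLS-1 enter meiosis without detectable HIM-3. This may not apply to your mutants, but if one lacks the signal, check for a drop in nucleoplasmic REC-8 or a zone of nuclear-envelope phospho-SUN-1, provided those antibodies cross-react.

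If your antibodies fail, commercial anti-phospho-histone H3 recognises a conserved epitope and reveals misplaced divisions, although it labels too few cells to define the boundary. A 30-minute EdU pulse is better for distinguishing persistent cycling from arrest, but takes more setup.

A shorter zone can also reflect reduced proliferation, so note gonad size, and check that slow-growing mutants have reached the same stage before comparing them.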